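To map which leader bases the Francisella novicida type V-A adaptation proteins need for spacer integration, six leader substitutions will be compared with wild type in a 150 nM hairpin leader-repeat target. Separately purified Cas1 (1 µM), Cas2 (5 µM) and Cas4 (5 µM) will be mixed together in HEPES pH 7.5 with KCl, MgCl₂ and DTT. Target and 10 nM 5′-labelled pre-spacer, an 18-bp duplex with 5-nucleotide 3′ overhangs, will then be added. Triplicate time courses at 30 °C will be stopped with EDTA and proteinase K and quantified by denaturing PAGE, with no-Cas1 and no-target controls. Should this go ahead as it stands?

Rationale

A comparison of leader variants requires an integration product that can be identified and a rate that responds to the target sequence. The substrate geometry appears suitable. An 18-bp duplex with two 5-nucleotide overhangs spans 28 nucleotides, about the length of a spacer in this system, and presents 3′ hydroxyls ready for attack. The 5′ label survives joining, while the hairpin allows leader-side and spacer-side products to be distinguished by length on a denaturing gel. Half-site products are sufficient for asking which leader bases matter.

Cas4 deserves attention because it is a nuclease present in large excess over labelled DNA. However, the pre-spacer already has short, processed ends, and the proteins meet one another before any DNA is added, giving the adaptation complex a chance to form and protect it. Appreciable trimming would show in the no-target lanes and would be common to all seven targets. Removing Cas4 could instead sacrifice activity or site specificity, since it may contribute to the complex itself.

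Separate purification raises the possibility of incomplete assembly, but micromolar concentrations favour association, and only a small active fraction is needed to engage 10 nM pre-spacer. Magnesium supports the strand-transfer chemistry, DTT helps keep the Cas4 cysteines reduced, and 30 °C is reasonable for Francisella proteins. Wild type will reveal the working efficiency within the experiment, so isolating the complex beforehand would add little.

Finally, 150 nM target could partly conceal a modest binding defect if it is saturating. That limits how an unchanged variant is described, but it does not undermine identification of bases needed under these conditions. Target exceeds pre-spacer fifteenfold, and triplicate time courses expose rate differences that a single endpoint would miss. EDTA and proteinase K stop the chemistry and release the products cleanly.

The experiment should go ahead as written. None of these considerations warrants another control or a pilot, and there is good reason to expect an interpretable ranking of the six substitutions.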